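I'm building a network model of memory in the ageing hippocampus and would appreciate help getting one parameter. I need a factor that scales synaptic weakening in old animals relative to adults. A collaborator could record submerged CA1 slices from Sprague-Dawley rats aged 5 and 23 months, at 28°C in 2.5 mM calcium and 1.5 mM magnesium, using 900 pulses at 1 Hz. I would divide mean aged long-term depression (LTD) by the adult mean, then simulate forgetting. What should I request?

These measurements come from slices tested one after another over a day, while their response to the train is changing. Expect no LTD at 1–3 hours after cutting. Your ratio will be roughly one half or lower at 3–5 hours, then close to one at 5–7 hours. A pooled factor would partly encode your collaborator's working schedule.

Ask for dissection to be logged as time zero, with a start time for every train. Both ages should be recorded in both of the later windows, with start times balanced inside each. Average by rat within each window, then calculate two aged-to-adult ratios, each with its confidence interval.

Don't treat the late ratio as proof of equal capacity. At that stage, 100 µM D-serine still boosts only aged LTD, lifting it above the adult level. Slices could also be either recovering or drifting from their living state, so neither ratio can be assumed to describe the intact brain.

Run your forgetting simulation with each ratio, report both, and mark any prediction that holds for only one window.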